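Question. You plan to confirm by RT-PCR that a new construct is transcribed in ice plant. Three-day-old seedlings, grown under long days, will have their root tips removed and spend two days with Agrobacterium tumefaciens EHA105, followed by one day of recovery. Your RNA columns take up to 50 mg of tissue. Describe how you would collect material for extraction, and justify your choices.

Model answer. The procedure singles out one spot for treatment, but does not establish where the response appears. A step can improve delivery to an organism as a whole while the product accumulates elsewhere, because entry and expression may have different requirements.

Here the cut draws attention to the root. Removing the tip does increase the share of seedlings that express, yet roots show no detectable GUS reporter staining with this strain. Possibly wound compounds stimulate the bacteria while tissue susceptibility sets the location, although this is untested. Root RNA could therefore make a working construct look silent, and whole seedlings would probably dilute the transcript.

I would collect cotyledons, the main site of expression. After recovery I would cut them off, leaving the hypocotyls behind, then blot and freeze them immediately. To size a pool, I would weigh spare pairs and divide a target of 40 mg by the mass per pair. I would confirm the expressing organ by staining a parallel batch of whole seedlings given intron-containing GUS, and run the PCR with a plant reference transcript, a no-RT control and a plasmid control.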